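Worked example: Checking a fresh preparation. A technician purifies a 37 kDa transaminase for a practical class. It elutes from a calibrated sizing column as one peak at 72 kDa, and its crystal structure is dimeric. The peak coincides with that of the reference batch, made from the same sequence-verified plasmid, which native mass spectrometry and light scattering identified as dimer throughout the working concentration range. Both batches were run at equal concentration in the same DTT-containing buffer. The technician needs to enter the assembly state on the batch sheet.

The ordinary calculation is appropriate. Divide 72 by 37 to obtain about 1.9, and enter the preparation as a dimer.

Such a ratio can mislead when elution and a database entry are the only evidence. Columns respond to shape and dilute the sample, so a larger assembly can pass for a smaller one. The crystallised protein may also come from a different strain, where one cysteine changes how the chains associate. Those circumstances call for a sequence comparison, a redox check and direct mass measurements at several concentrations.

Here, the reference batch has already supplied the necessary evidence. The identical sequence was weighed independently of shape over the relevant concentrations, and the new batch elutes at the same position in the same reducing buffer. The column only has to show that a known material has been reproduced, which it does well. The small gap between 72 kDa and the calculated 74 kDa is well within calibration error.

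The technician records the dimer, notes the buffer and loading concentration, and releases the batch without further mass measurements.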